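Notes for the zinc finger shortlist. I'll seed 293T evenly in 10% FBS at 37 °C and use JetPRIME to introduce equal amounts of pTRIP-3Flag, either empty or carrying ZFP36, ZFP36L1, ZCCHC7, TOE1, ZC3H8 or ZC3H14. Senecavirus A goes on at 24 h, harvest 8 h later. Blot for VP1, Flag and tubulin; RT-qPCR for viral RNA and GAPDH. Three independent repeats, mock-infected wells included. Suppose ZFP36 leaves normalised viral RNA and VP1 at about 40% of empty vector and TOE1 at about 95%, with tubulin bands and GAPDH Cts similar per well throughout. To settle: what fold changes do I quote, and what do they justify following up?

The main alternative to an antiviral effect is that ZFP36 leaves fewer or sicker cells, which is reasonable to ask of an overexpressed protein that promotes mRNA decay. But cell loss large enough to explain a 60% drop would give visibly weaker tubulin and a GAPDH Ct roughly 1.3 cycles later. Both are similar per well, your viral readouts are normalised, and empty vector shares the transfection stress. Subtler changes in cell physiology remain possible as a mechanism, but general toxicity is an unlikely explanation.

The other consideration is expression. Untransfected cells still support infection and pull effects towards 100%. In readily transfected 293T that dilution should be modest, and it would make the ZFP36 effect an underestimate. For TOE1, the negative result is meaningful provided your Flag blot shows a good band of the right size.

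Quote ZFP36 as 0.40 times empty vector, meaning a 2.5-fold or 60% reduction, for both viral RNA and VP1. Quote TOE1 as 0.95 times empty vector, with no appreciable effect under these conditions. Give RNA and protein separately, each with its spread across the three repeats. This justifies taking ZFP36 forward as a candidate restriction factor, using infectious titres and knockdown or knockout with rescue to see whether the endogenous protein matters. It does not yet identify the affected step or show direct binding to viral RNA. TOE1, if expressed, can drop down the shortlist.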